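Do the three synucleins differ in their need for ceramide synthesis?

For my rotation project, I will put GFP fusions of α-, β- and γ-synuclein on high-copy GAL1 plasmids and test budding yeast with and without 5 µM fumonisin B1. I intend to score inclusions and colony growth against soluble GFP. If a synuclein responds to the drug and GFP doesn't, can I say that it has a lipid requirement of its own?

Not from that comparison. With this drug and expression system, GFP bearing only a short plasma membrane anchor forms inclusions in most cells and makes them grow much worse than soluble GFP does. Soluble GFP stays diffuse, so it gives you no warning.

Fuse the Ste18 or Ras2 tail to the C terminus of GFP. Run it beside soluble GFP and your three synucleins at similar protein levels, with and without drug. Include empty vector, because fumonisin B1 slows growth by itself. Count cells with inclusions after 6 hours of induction, and score tenfold dilutions on galactose plates after 3 days at 30°C.

Why would such a small tail make GFP misbehave? Most likely, disturbed sphingolipid synthesis hampers the trafficking of plasma membrane proteins in general. The dependence on the anchor is clear even though that explanation is unproven.

Judge localization and growth separately for each synuclein. Specificity gains support where the synuclein responds while anchored GFP reaches the membrane and is unaffected. Wherever the two respond alike, leave out the claim of a requirement peculiar to that synuclein.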